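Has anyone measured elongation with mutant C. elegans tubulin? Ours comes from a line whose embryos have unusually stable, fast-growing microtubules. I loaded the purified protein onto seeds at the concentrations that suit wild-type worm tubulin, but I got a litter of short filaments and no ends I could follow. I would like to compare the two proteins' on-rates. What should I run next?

Dilute the pure mutant stepwise to well below where wild type stops growing. It may be assembling in solution at your current loadings. If clean growth appears, plot rate against several concentrations and compare its fitted slope with wild type's. That compares apparent on-rates even without overlapping ranges.

If every dilution fails, compare a 1:1 blend with pure wild type at equal totals, verifying that the wild-type half cannot grow alone. Those rates describe only the blend. This fallback has slim support, from yeast, so repeat it independently.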